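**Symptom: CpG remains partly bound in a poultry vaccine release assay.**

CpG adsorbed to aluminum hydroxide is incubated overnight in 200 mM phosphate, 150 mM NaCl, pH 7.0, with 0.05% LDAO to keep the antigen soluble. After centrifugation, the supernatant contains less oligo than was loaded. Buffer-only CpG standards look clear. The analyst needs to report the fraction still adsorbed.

Comparing the supernatant with a standard in the same buffer is customary, but here both can lose CpG. LDAO at 0.05% can remove dissolved oligo, apparently by precipitating it, without clouding neutral saline. High phosphate makes aluminum hydroxide negative, so suspect detergent incompatibility ahead of stubborn adsorption.

**Check:** Support for this cause is limited and inconsistent across laboratories, so confirm it locally. Prepare replicate aluminum-free CpG in release buffer with no LDAO, with the amount the antigen contributes, and with the full amount. Incubate and centrifuge as in the assay. Read A260 against matching blanks and divide each reading by the detergent-free value. A ratio below one, beyond replicate scatter, shows loss that needs no aluminum.

**Remedy:** Lower or omit LDAO, provided the antigen stays dissolved. Verify recovery with antigen included, since losses can persist at a few thousandths of a percent. Once aluminum-free recovery is complete, repeat the assay and report the adsorbed fraction as 1 − (sample concentration/control concentration).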